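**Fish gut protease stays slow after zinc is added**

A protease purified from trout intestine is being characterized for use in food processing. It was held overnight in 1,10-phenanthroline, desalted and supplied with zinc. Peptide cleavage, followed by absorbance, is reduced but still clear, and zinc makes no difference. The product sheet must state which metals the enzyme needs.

**Possible cause:** The chelator can determine recovery. Collagenase T's peptidase domain revives with zinc plus calcium after EDTA, but neither metal, alone or combined, reverses overnight phenanthroline treatment. Your result therefore cannot exclude zinc dependence.

**Fix:** Reports are mixed, and many proteases do recover from phenanthroline, so test yours. Treat separate portions overnight with each chelator at 10 mM, including a mock. Desalt and supply nothing, zinc, calcium, or both. Choose the chelator whose recovery comes closest to the supplemented mock. Considerable activity may survive chelation, so a few-fold increase can mean success.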